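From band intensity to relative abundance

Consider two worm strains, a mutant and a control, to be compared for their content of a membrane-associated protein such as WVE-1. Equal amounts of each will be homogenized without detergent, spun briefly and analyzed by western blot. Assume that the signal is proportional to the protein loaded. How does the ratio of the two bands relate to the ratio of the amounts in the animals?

Follow the protein through the preparation. Let T be the total in a given amount of homogenate. The spin sends a share p to the pellet, leaving

P = pT and S = (1 − p)T.

A conventional blot sees only S. Dividing the mutant's value by the control's gives

S_mutant/S_control = (T_mutant/T_control) × (1 − p_mutant)/(1 − p_control).

The first factor is the quantity you want. The second comes from the spin, and it equals one only when the shares are equal, or nearly so when both are negligible.

For WVE-1 in detergent-free C. elegans homogenates, p is large and depends on genotype, even at 1,000 rpm. To see the consequence, imagine equal totals with p_control = 0.2 and p_mutant = 0.6. The band ratio would be 0.4/0.8 = 0.5, although nothing is missing from the animals. Dividing by a soluble loading control that stays in both supernatants leaves this factor intact. The algebra is the same whether the pelleted protein is on membranes or trapped in unbroken tissue, either of which may be the reason.

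One supernatant ratio cannot determine both factors, so further measurements are needed.

1. Set aside uncleared homogenate from each strain. This measures T directly and is the most important sample.
2. Spin the remainder, and resuspend each pellet to its supernatant's volume, which puts P and S on one scale.
3. Boil the samples in SDS and blot equal volumes for the target and a soluble control.
4. Verify that P + S matches the equivalent input, as conservation requires.
5. Compute p = P/(P + S) for each strain and substitute the values into the ratio equation.

If the second factor is one at your spin settings, the supernatant ratio is a valid answer. Otherwise, give the uncleared ratio as relative abundance and describe the difference in p separately.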